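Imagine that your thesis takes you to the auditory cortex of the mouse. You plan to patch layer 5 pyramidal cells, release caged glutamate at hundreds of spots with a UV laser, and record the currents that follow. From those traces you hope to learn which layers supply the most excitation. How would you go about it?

Plan to map with and without halorhodopsin silencing of parvalbumin interneurons. In mouse somatosensory slices, uncaging recruits them, concealing roughly a third of the upper-layer input seen during silencing. In auditory cortex, you must check. Make sure yellow light at least halves fast inhibition and leaves opsin-free slices unchanged. Then interleave light and dark trials, comparing maps and presynaptic spike counts. A bigger map is not necessarily truer. If either measure grows beyond trial scatter, keep silencing and show both maps by layer. Otherwise, stay with standard mapping.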